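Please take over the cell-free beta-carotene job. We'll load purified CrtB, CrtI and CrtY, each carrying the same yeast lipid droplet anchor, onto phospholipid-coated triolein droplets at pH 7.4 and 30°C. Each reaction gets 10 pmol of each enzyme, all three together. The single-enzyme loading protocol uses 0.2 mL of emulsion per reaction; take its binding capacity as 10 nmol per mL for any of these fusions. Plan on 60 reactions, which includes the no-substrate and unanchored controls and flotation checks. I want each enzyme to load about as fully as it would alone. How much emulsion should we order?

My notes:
Sixty reactions at 0.2 mL comes to 12 mL, provided the single-enzyme volume can accommodate all three proteins. They share an anchor, so they will compete for the same surface. Each portion holds 2 nmol, or 2,000 pmol, and I am adding 30 pmol altogether. That is 1.5% occupancy, compared with 0.5% for one enzyme. Free surface falls from 99.5% to 98.5%, so even if binding is weak, the loaded fraction of each should change by about one percent at most. Tripling the emulsion would buy nothing useful.

Will that surface still be there after storage and incubation at 30°C? Triolein droplets cream and can coalesce. Creaming reverses with ordinary mixing, while coalescence really does remove area. Still, even a tenfold loss would leave 200 pmol of capacity for 30 pmol of protein, and an emulsion that far gone would be failing the single-enzyme protocol too. With purified proteins at pH 7.4, I have no reason to expect the coat or core to be digested.

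Then there is the product accumulating as the pathway runs. Phytoene, lycopene and beta-carotene are very hydrophobic and should mostly partition into the oil, leaving the anchors their interface. They also appear after loading, so they give me no grounds for changing the loading volume. Could a faster-binding fusion gradually displace the others, or bulky CrtI assemblies shut them out? Either would require a crowded surface, and the stated capacity applies to all three fusions. Anything that comes off has abundant empty space to rebind.

The controls and flotation checks are already among the sixty, so I must not count them twice. The only extra I need is the usual allowance for dispensing a liquid that clings to tips and tubes. I'll order 15 mL, which covers the 12 mL required with 3 mL spare, and keep 0.2 mL per reaction. Given more than sixtyfold excess capacity, I have very little doubt that each enzyme will load as it does alone.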